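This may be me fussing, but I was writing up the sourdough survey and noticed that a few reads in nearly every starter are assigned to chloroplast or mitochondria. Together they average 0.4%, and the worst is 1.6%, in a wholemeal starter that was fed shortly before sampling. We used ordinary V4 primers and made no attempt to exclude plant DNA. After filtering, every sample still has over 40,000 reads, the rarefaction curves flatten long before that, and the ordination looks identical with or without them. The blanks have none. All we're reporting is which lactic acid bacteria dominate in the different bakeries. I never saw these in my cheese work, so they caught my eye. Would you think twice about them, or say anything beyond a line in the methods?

No, I wouldn't think twice, and a line in the methods is enough. Flour contains cereal plastids and mitochondria, whose ribosomal genes are of bacterial origin and amplify with ordinary V4 primers. Cheese has essentially no plant material, which is why you never saw them there. A freshly fed wholemeal starter is just where you'd expect the most, and losing 1.6% of its reads costs you nothing at that depth.

You could write: "Reads assigned to chloroplasts or mitochondria (mean 0.4% per sample, maximum 1.6%) were removed before analysis, leaving more than 40,000 reads per sample."

Calculate the relative abundances from the filtered table, and carry on with the write-up.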